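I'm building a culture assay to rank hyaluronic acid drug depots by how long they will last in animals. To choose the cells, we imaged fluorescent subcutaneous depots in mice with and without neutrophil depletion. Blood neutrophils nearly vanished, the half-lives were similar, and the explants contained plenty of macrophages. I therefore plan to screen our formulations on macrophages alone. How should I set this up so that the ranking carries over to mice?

**Best answer:** A macrophage-only screen could rank your depots by resistance to the wrong cells. Even when antibodies almost empty the blood, implants can hold something like a tenth of their usual neutrophils. Continually replaced, these may supply enough oxidant for nearly normal breakdown. Your data therefore leave their role unresolved, and do not show that macrophages took over. Establish what the assay must reproduce first.

1. Divide each depot's fluorescence by its early baseline. Note the time to 50% and any initial plateau.
2. Count explant cells early and near the control half-life. Include intracellular Ly6G staining, since the depleting antibody can mask surface Ly6G. Calculate residual fraction = depleted count / control count, and regard even a small remainder as possibly sufficient. Do this for every lineage you target, as intraperitoneal clodronate can clear most blood monocytes while sparing implant macrophages.
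3. Give priority to disabling the mechanism. Compare gp91phox-deficient mice with controls of the same sex and background. Depots that persist well past their normal lifetime implicate the phagocyte oxidative burst. NSG mice offer less specific support.
4. Implant irradiated, stem-cell-transplanted mice. Collect depots during any plateau and as the signal starts falling, and check whether neutrophil arrival marks the change.
5. Include oxidized alginate, which degrades by hydrolysis. It should disappear equally fast in irradiated and healthy hosts.

If losing the burst blocks degradation and breakdown resumes with neutrophil return, build the screen around fresh, activated neutrophils, with macrophages as a comparison. Check its ranking against a few formulations in mice.

The evidence behind this approach comes from small groups and one material at one site. These interventions also affect other lineages, so singling out neutrophils would take a neutrophil-restricted deletion or rescue with normal neutrophils. Any formulation cleared mainly by enzymes or hydrolysis needs different functional tests.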